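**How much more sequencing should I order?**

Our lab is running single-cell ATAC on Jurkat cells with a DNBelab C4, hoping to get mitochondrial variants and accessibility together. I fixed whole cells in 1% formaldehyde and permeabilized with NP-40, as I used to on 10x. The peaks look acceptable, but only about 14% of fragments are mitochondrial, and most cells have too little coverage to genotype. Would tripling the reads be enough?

**Best answer:** Put that money toward a fresh preparation fixed in methanol. Your percentage is typical of formaldehyde on C4, and extra reads will not change the library's composition. With methanol, cell lines can reach roughly two-thirds mitochondrial fragments, and TSS enrichment improves too. One possible reason is that the polymerase no longer meets crosslinks. Make this swap before trying other formaldehyde concentrations.

1. Suspend the washed pellet in 1 mL of precooled absolute methanol for 10 minutes on ice.
2. Spin at 300 × g, resuspend in 1 mL of cold PBS and spin again. Use 5 minutes at 4°C throughout.
3. Leave on ice for 10 minutes in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40.
4. Wash three times at 400 × g in 1 mL of that buffer, made at pH 7.4 without NP-40.
5. Count in PBS with 1% BSA and tagment.

This has had little independent testing, so compare a small run with your existing library at matched depth.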